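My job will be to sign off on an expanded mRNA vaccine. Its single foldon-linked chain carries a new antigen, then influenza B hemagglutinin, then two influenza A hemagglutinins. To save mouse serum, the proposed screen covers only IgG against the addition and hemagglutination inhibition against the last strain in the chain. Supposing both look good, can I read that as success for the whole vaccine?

I could vouch for only those two components. An antigen sitting before B hemagglutinin can pull down B titers in mice, and sometimes the next antigen's, while the last one looks normal. Foldons and long spacers are no guarantee against this. I don't know whether this partner does it, and the screen wouldn't tell me. I'll ask for a version with B leading and the addition last, then compare responses to every component. Unless that excludes a meaningful loss in the proposed order, I'll take the B-first version forward.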